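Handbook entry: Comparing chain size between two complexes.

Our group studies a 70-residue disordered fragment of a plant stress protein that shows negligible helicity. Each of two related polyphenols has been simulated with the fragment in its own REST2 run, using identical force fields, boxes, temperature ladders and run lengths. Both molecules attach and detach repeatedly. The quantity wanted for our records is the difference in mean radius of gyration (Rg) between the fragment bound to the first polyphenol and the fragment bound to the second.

1. Compare the two bound ensembles directly, as ΔRg = Rg(bound to first) − Rg(bound to second). Extra care is needed when unbound frames are used to represent the free protein, since they can be too expanded and suggest false compaction. Here both terms come from bound frames, so no free-protein reference enters and no further simulation is needed.

2. Take both averages from the unscaled replicas, because the scaled replicas sample altered energy functions.

3. Apply one contact rule to both runs, counting a frame as bound when any protein and ligand heavy atoms lie within about 6 Å. Different rules could create a difference by selection alone.

4. Estimate each mean's error by blocking, because neighbouring frames are correlated. The runs are independent, so the combined error is √(σ₁² + σ₂²).

5. Report which complex is smaller if the difference clearly exceeds that error, and otherwise report no detectable difference in mean size. Word the conclusion as a comparison between the two complexes, since that is what was measured.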